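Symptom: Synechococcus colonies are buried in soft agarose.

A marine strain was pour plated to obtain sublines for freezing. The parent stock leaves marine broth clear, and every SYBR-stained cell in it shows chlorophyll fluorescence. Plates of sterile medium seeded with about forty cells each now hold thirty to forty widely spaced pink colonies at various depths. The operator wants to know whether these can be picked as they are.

Yes, pick them in the usual way. Buried colonies are normal in a pour plate.

They become a concern when the inoculum carries heterotrophic bacteria, which can probably swim through soft agarose and join them. Such cultures call for drying dilute drops on a 0.2 µm filter above embedded helper bacteria. This parent, however, is clean by both broth and staining, so there is nothing to swim in. Most plated cells also formed colonies unaided, which supports single-cell origin and shows that helpers are unnecessary.

Choose colonies well apart from their neighbors, looking from the side as well as from above. Draw each into a fresh sterile pipette tip and expel the plug into about 200 µL of medium. Grow them under the parent's light and temperature, and increase the volume as color develops. Take a few spares, since some picks may not grow.

Before freezing, repeat the routine broth and staining checks to catch anything introduced during handling.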